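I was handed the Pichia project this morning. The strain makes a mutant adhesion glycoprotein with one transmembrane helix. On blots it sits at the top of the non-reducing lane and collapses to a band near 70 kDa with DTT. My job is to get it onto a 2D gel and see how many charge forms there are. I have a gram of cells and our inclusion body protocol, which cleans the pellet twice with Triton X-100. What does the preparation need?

Disulfide-linked aggregates of an anchored protein can still be embedded in membrane, and stripping that membrane with Triton can make them bigger. Probably the exposed helices stick together. They can then resist focusing buffer, so those two washes could leave most of my protein in the final pellet.

I'll skip them. I'll lyse without detergent, preclear at only 800 × g for 5 minutes, and collect membranes at 16,000 × g for 45 minutes at 4°C. The drained pellet goes straight into 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour of mixing at room temperature. After another 45 minutes at 16,000 × g, now at 20°C, I'll bring the supernatant to 0.5% ampholytes.

The evidence behind this is thin, so I want my own check. I'll boil the residue in 4% SDS with DTT, blot matching proportions of residue and supernatant, and work out the supernatant's share of the total signal. I'll blot the 2D gel too, because dissolving doesn't guarantee focusing.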